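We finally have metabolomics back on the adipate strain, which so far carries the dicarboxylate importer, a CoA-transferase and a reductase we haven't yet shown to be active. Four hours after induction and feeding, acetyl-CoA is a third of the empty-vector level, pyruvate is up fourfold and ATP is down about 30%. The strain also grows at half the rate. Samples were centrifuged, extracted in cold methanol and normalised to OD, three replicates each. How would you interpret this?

My best bet is that you're trapping CoA as adipyl-CoA. The transferase loads adipate at the expense of acetyl-CoA or succinyl-CoA, and an inactive reductase would leave it there. Pyruvate dehydrogenase then runs short of free CoA, explaining the high pyruvate, low acetyl-CoA and slow growth.

Expression burden or importer toxicity comes next, since an empty vector controls for neither. Sampling could also contribute: ATP and acetyl-CoA turn over in seconds, so I wouldn't lean on a 30% ATP drop after centrifugation.

The quickest test is to compare induced growth with and without adipate, ideally alongside a catalytically dead transferase. Trapping should require both adipate and active transferase. Slow growth without either suggests burden, so reduce induction. If adipate alone is enough, check the medium's pH and lower importer expression.

Also search your existing data for adipyl-CoA, free CoA and the reduced product. For the repeat, sample at 0, 15, 60 and 240 minutes by fast filtration into cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, then neutralise. High adipyl-CoA with low free CoA would largely settle it.

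If so, check the reductase's solubility and activity in lysate, and screen homologues if it's dead. Meanwhile, feed less adipate and weaken transferase expression.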